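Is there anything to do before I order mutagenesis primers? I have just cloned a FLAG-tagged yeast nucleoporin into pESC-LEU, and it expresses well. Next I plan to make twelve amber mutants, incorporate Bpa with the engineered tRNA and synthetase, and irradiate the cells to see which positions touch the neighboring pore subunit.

Yes, fix the parent plasmid so that all twelve inherit the change. pESC-LEU carries a leucine tRNA gene, possibly unannotated, starting 463 nucleotides before the LEU2 start codon. It reportedly impairs Bpa incorporation severely, which could hide contacts despite good wild-type expression. Remove its HpaI–SfoI segment and religate the blunt ends. If either enzyme cuts elsewhere, including your insert, use inverse PCR and spare the LEU2 promoter. Verify the junction and growth without leucine. The evidence is only qualitative, so compare one mutant on both backbones. Check any substitute LEU2 vector too.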